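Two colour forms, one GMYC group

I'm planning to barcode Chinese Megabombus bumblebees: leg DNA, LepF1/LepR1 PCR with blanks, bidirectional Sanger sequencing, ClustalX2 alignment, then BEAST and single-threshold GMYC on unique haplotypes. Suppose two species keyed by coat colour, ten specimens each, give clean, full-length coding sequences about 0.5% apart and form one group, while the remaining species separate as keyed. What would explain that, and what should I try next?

LepF1/LepR1 amplifies about 658 bases of mitochondrial COI, and GMYC finds the point on an ultrametric tree where slow branching between species gives way to rapid coalescence within them. A difference of 0.5% is about three substitutions, comfortably within ordinary variation in a bumblebee species, so one group is what you would expect from those sequences.

The likeliest explanation is that your two keyed species are colour forms of one species. Bumblebee coat colour often varies geographically as populations converge on local mimicry patterns, so a colour key can easily split a single species. Clean reading frames argue against nuclear pseudogenes, and negative blanks, together with the other species separating as keyed, would make contamination an unlikely explanation across twenty specimens.

The limit is that COI traces only the maternal lineage. Two species that separated very recently, or that share mitochondria through hybridisation, could also form one group. Your result therefore supports conspecificity, but a formal synonymy needs independent evidence, which rerunning the same barcodes through other delimitation programs cannot supply.

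First, map colour and locality for all twenty specimens onto a haplotype network, restoring the duplicates you removed for GMYC. Shared or intermingled haplotypes would fit colour polymorphism, whereas a small fixed difference could reflect either geography or a recent split. Then compare characters independent of colour, particularly male genitalia and malar proportions, and obtain nuclear data, ideally genome-wide SNPs, from places where both forms occur. Male labial gland secretions, which function in mate attraction, would also help if you can collect fresh males.

If the forms remain distinct in nuclear markers where they live together, retain two species with similar barcodes. If they are intermixed and structurally alike, as I would expect, treat them as one variable species and check the type specimens before synonymising the names.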